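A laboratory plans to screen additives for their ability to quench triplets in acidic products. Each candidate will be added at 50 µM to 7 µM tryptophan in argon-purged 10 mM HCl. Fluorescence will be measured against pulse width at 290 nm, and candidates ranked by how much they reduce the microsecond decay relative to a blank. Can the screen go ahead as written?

Ranking by the size of a transient assumes that the transient has a single source. That assumption fails when the probe also undergoes a reversible, light-induced reaction of similar speed, because the detector sees only the combined change in emission.

In this screen, triplet filling supplies the wanted decay, and slow deprotonation to a brighter form probably supplies an opposing signal. The blank will understate the triplet, and a partial quencher could appear to abolish it, blurring the distinction between moderate and excellent candidates.

The medium must therefore change. Tryptophan in acid without buffer brightens over about 0.5–10 µs, hiding triplet relaxation, and micromolar additives cannot be relied on to prevent it. Prepare every sample and blank in 40 mM HEPES (0.477 g per 50 mL), titrated to pH 2 with HCl. Although far outside its normal range, it leaves the rise negligible, evidently by making proton exchange much faster than triplet decay.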